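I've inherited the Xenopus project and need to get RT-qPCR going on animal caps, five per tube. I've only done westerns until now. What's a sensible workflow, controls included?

I'd use a small spin-column kit with a DNA removal step, random-primed cDNA and SYBR. Five caps is plenty, usually giving a few hundred nanograms or more.

1. Collect pools from at least three independent fertilisations, staging by intact siblings. Include uninjected or untreated caps, whole embryos and, if available, a known inducer.
2. Remove the medium, homogenise completely in about 350 µl lysis buffer and store at −80°C. Use gloves and filter tips throughout.
3. Spin out yolk and pigment, purify with a DNA-binding column (as in RNeasy Plus Micro) or on-column DNase and elute in 15 µl. TRIzol is a cheaper alternative, but needs separate DNase treatment.
4. Reverse transcribe equal amounts, around 100 to 200 ng, alongside no-RT controls to reveal genomic DNA, which can survive even a kit's DNase. Dilute fivefold.
5. Run 2 µl in triplicate 10 µl reactions with 300 nM primers, including water controls. Typically, use 40 cycles of 95°C for 15 seconds and 60°C for 60 seconds, then a melt curve. If no-RT controls come within five cycles of your samples, treat the RNA with a heat-labile DNase and retest.
6. Normalise to two stable references, such as odc1 and eef1a1, and compare ΔCq values within each clutch. Brachyury (tbxt) in untreated gastrula-stage caps flags marginal zone contamination.

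Practise on spare embryos first, checking each primer pair on a dilution series for 90 to 110% efficiency and one melt peak. In laevis, also check whether they amplify both L and S homeologues.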